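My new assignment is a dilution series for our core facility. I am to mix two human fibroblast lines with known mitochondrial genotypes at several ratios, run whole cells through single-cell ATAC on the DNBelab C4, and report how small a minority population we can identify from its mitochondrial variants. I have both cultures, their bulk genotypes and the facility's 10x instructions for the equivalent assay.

A rushed detection limit would blame the instrument for losses caused by the fixative. Those instructions use formaldehyde, which recovers mitochondrial DNA poorly on C4, conceivably because crosslinks stall the polymerase in droplets. I will instead give washed cells 10 minutes on ice in 1 mL of chilled absolute methanol, then rinse, permeabilize with 0.1% NP-40, wash and tagment. I expect several times the mitochondrial share and sharper transcription start site signal. Because the evidence is slim, I will try both fixatives on one mixture first.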